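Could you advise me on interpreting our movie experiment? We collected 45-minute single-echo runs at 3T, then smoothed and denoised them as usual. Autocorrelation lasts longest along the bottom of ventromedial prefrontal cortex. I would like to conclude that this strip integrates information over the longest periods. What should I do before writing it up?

That strip borders the sinuses, where poor signal can behave like slow noise and imitate long integration. Compute each voxel's temporal signal-to-noise ratio (tSNR) by dividing its pre-denoising mean by its standard deviation over time. Plot decay time against tSNR. Expect a strong negative slope, but check, because other groups' experience is mixed.

Then regress tSNR out, do likewise in independent scans, ideally from another scanner, and correlate the residual maps. Claim only the pattern that survives in both, and acknowledge that replication cannot exclude artifacts tied to anatomy.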